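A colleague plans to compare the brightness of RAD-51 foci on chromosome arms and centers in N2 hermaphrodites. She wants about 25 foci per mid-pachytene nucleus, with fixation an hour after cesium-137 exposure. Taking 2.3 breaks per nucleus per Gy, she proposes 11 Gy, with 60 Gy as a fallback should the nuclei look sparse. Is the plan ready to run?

Both doses need revising. At 11 Gy she should expect around 13 foci, including endogenous ones, or half her target. Between 10 and 30 Gy these nuclei add only about 0.7 foci per Gy, so the break yield is a poor guide to what she will see.

The fallback would change the pattern she wants to sample. Foci normally favor the arms, and that preference disappears at 60 Gy.

Because labs do not all obtain the same yield, she should first check hers at 0, 10 and 30 Gy. She should irradiate 22 to 24 hours after L4, fix an hour later, stain everything together, and count mid-pachytene foci in deconvolved stacks from about six gonads per dose.

A slope near 0.7 would make her starting dose (25 − 5) / 0.7, or about 29 Gy. Any other slope means working from her own curve. My recommendation is to run that pilot, drop the fallback, and keep the final exposure to 30 Gy or less.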